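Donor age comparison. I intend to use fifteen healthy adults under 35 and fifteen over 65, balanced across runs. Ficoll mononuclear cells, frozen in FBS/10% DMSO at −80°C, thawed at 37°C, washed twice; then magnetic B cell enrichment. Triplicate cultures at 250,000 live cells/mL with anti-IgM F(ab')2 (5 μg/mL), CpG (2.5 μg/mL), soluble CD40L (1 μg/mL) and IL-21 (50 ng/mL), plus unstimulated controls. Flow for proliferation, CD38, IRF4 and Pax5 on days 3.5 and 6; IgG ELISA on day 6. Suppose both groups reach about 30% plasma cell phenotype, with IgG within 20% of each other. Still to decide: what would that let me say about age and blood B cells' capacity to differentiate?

Your two groups go through the same handling, so the question is whether that handling treats them equally. Freezing and thawing lose some B cells, and the loss wouldn't cancel if it selectively removed poorly responding cells from older donors. To hide a twofold deficit, though, it would have to remove roughly half of their B cells, nearly all nonresponders, while sparing the young samples. Naïve and memory B cells both generally survive DMSO freezing well, and you plate by live count, so that is unlikely. Keep storage time at −80°C similar between groups and record recovery and viability.

The groups may also differ in what you plate. Memory cells differentiate faster and supply much of the early IgG, and subset proportions vary with age. A higher memory share could offset weaker responses per cell, although concealing a large defect would need a substantial shift in just the right direction. This limits claims about individual subsets, but the mixture is part of what you mean by a donor's blood B cells. A CD27/IgD stain at plating would show how similar the mixtures are.

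Your stimulus is also strong and supplies T cell help artificially, so it could override a subtle difference in activation threshold. That defines the scope of the result, since capacity under good stimulation is what you are asking about. The day 3.5 and proliferation data will show whether older cells reach the same endpoint more slowly.

You could reasonably conclude that blood B cells from healthy adults over 65 retain a broadly similar capacity to acquire a plasma cell phenotype and secrete IgG under this stimulus, with no large age-related deficit by day 6. Give the confidence interval across donors to show how large a difference you can exclude. The result would not establish equal vaccine responses, antibody quality or long-term plasma cell survival.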